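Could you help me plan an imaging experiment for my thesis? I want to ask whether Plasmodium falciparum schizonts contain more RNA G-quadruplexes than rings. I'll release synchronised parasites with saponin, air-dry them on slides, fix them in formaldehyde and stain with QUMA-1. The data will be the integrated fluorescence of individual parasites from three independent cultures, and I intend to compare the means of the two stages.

Those means won't answer your question. In parasites prepared this way, much of the QUMA-1 signal looks nuclear and is DNase-sensitive, and RNase removes only part of the staining. Schizonts have many nuclei, so they could outshine rings without holding any more RNA quadruplexes. The evidence is limited and qualitative, and it gives you no correction factor.

For each stage and culture, make three fixed, permeabilised slides. Incubate them for 1 h at 37°C in buffer alone, in 0.12 U/µl DNase, or in 5 U RNase A plus 20 U RNase T1. Wash in PBS for 5 min three times, putting 1 µM QUMA-1 and 2 µg/ml DAPI in the final wash. Rinse with RNase-free water and keep the microscope settings fixed throughout.

Check that DAPI staining is lost after DNase, then compare treatments within each stage. Staining that neither enzyme removes suggests background or failed digestion. Only then compare rings with schizonts, using just the RNase-sensitive, DNase-resistant signal and calling it candidate RNA quadruplex signal.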